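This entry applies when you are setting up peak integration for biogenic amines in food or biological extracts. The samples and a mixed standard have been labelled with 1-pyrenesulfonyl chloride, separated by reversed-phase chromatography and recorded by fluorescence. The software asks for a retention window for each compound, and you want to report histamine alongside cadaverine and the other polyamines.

Run histamine alone against a reagent blank and search the entire gradient. Even fully labelled, it can give three widely separated peaks of identical mass, while linear polyamines give one each. Keep every peak that grows with concentration and shows excimer emission near 486 nm, then sum those areas in both standards and samples. A single window loses signal and introduces bias if the proportions shift. The last peak can inflate cadaverine, which elutes just before it, so separate them to a resolution of at least 1.5. Evidence is limited, so trust your own standard for the count.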